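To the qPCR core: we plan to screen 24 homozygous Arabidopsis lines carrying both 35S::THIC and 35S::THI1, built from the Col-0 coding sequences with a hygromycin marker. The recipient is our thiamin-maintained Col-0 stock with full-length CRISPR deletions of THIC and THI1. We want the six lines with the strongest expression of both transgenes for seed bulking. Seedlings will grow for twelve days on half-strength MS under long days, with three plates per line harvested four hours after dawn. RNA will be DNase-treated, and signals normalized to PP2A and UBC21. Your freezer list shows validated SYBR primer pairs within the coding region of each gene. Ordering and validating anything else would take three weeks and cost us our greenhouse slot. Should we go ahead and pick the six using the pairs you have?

The obvious concern with coding-region primers is that they cannot tell a transgene transcript from the native one. In wild-type Col-0 that would matter, since both genes are well expressed in green tissue. But this recipient has full-length deletions of both, so there is no native transcript to amplify. Transgene-specific primers would buy me nothing. The constructs also use Col-0 coding sequences, so I have no recoding or accession mismatches to worry about.

Could thiamin distort the ranking? Native THIC is regulated by a thiamin pyrophosphate riboswitch, and the stock has been maintained on thiamin. However, that riboswitch lies in the 3′ untranslated region, which a coding-sequence construct lacks, and 35S replaces the native promoter. Daily variation is covered by the fixed harvest time. A poorly complementing line might grow badly without a supplement, but I am looking for the strongest expressers, so that is unlikely to cost me a winner.

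What about DNA? The transgenes have no introns, so leftover genomic DNA would give the same product as cDNA, even with primers that span an exon junction. The RNA is DNase-treated, though, and strong 35S transcripts should far outnumber any surviving copies. New primers would face the same issue. A primer sitting in a native intron would fail on these constructs, but pairs validated for measuring the coding transcript must already match the spliced sequence.

Could the comparison itself be unfair? The two primer pairs may differ in efficiency, but I am comparing lines within each gene, so I don't need their raw signals to be comparable. Two established reference genes and three plates per line are adequate for a screen. Near ties around sixth place may swap, at little cost. Silencing in later generations is possible with 35S, but no choice of primers would predict it.

I am confident the freezer pairs measure what is wanted here. I would go ahead with them, rank the lines for each gene, take the six whose poorer rank is best, and keep the greenhouse slot.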